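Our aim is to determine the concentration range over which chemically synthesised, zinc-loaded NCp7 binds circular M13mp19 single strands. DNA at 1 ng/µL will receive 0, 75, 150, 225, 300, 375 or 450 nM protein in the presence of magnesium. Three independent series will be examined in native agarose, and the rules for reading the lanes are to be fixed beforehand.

Two processes shape these lanes. NCp7 first condenses individual circles, which then migrate ahead of naked DNA. More slowly, the condensed particles stick together and trail or remain in the well. Counting only retarded material would capture the second process and miss the shift.

All reactions, including the zero-protein reference, will be held at 37 °C for 30 minutes in 20 mM Tris-HCl pH 7.4, 100 mM NaCl, 1 mM MgCl₂ and 1 mM DTT. We adopt the recommended gel without claiming that it outperforms others: 25 cm of 1% agarose in 0.5× TBE, run at room temperature and 3 V/cm for 17–18 hours, then stained.

Whole lanes will be measured. The primary outcome will be the leading band's mobility relative to the reference, with a plateau expected around 300–375 nM. Smear and well intensities will be tabulated as aggregation. Smeared reactions will be repeated with both components diluted, at one protein per 10 nucleotides. We will report the binding range as the concentrations over which the band gains speed.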